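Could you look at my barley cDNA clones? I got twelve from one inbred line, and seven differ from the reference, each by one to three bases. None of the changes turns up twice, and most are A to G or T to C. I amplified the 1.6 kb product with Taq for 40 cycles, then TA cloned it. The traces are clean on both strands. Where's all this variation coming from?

Almost certainly from the Taq. Scattered, unrepeated changes, mostly A to G and T to C, are its signature, and one to three per 1.6 kb is ordinary after 40 cycles. Reverse transcriptase may add a few. The traces are clean because each colony carries a single molecule, errors included, whereas a real difference from the reference would recur across clones.

Your five matching clones give you the line's sequence, so if you need a construct, use one of those. For confirmation, sequence the uncloned PCR product, where random errors average out.

Next time, use a proofreading enzyme such as Q5 or Phusion for 25 to 30 cycles and sequence three or four clones. Those products are blunt, so use a blunt vector, or purify and A-tail them before TA cloning.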